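Split fluorescent proteins are meant to show where two partners meet in a leaf cell, each bringing one portion of the fluorophore. With a tiny membrane protein, however, the organelles that light up can depend on which portion it carries, possibly because the attachment masks a sorting signal.

Whole fluorophores can add locations as well. Expressed with no partner in nematode nerve cells, mNeonGreen collects into barely mobile specks, probably aggregates, that could pass for real compartments. Reducing expression doesn't eliminate them, so a second fluorophore is needed.

Neither picture, taken with one construct, separates the protein's behaviour from the label's contribution.

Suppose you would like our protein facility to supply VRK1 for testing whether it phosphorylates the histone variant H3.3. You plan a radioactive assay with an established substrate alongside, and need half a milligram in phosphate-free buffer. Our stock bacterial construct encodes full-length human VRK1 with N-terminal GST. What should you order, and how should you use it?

Ordering only the stock protein would leave you with a single labelled view, in which contacts may have been lost or gained. Your substrates correspond to the microscopist's locations, and the risk resembles the false specks: an apparent target that the native enzyme would pass over. The resemblance is one of pattern, as GST's effect remains unexplained.

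GST-VRK1 preparations can radiolabel H3 when untagged VRK1 does not, so suspect the same for H3.3. Normal activity on the established substrate, an inactive mutant and published GST results cannot exclude it. Ask us for one batch divided into mock-treated and cleaved portions, with tag and protease removed, plus a His-tagged version. Run all three on both substrates together, at equal molarity within the linear range. Attribute the activity to VRK1 only if the ratio between substrates is similar for all three and a kinase-dead control is blank.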